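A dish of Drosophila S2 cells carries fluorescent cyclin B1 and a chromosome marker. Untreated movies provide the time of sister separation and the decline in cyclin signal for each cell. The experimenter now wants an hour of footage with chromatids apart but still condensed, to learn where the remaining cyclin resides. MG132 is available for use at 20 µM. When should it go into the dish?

Let a cell separate its sisters at time T, once enough securin is gone. A short interval w later, too little cyclin B remains to hold it in mitosis. Drug added at time A becomes effective, approximately, at A + L, where L is the lag.

Arrest in anaphase requires T < A + L < T + w. Rearranging gives the permitted lead time:

L − w < T − A < L.

Longer leads trap cells in metaphase, while shorter ones allow exit. Dosing at onset makes the lead zero, which works only when L < w, as in human U2OS and RPE1 cells. S2 cells need a lead of roughly 30–60 minutes.

Since T cannot be predicted that far ahead, fix A and sample many values of T. Mark many metaphases, image once, add 20 µM MG132 and leave it in. Image every five minutes for at least two hours, keeping cells that separate 30–60 minutes after addition and stay condensed. That range has thin support, so check it by plotting outcome against T − A.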